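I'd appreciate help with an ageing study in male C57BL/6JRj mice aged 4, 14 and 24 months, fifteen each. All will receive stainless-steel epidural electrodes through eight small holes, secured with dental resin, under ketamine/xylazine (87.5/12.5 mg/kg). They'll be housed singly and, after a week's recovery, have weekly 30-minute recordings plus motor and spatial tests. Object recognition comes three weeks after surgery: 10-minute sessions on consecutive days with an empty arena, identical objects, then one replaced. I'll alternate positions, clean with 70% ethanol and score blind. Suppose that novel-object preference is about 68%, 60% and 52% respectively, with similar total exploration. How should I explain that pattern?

If I imagine that reading this as memory decline turned out wrong, where would the error have entered? Alternating positions, cleaning and blind scoring cover side preference, odour and observer bias. They can't reveal an effect of implantation, because every mouse has it. An equal effect across groups wouldn't create the gradient, but older mice might recover more slowly from anaesthesia and inflammation, or tolerate isolation and handling less well.

How large would that need to be? To explain everything, it would have to remove about half the above-chance preference at 14 months and nearly all of it at 24 months, three weeks after surgery, while sparing exploration. The anaesthetics will have long cleared, epidural electrodes don't penetrate the brain, and acute postoperative effects should largely have subsided. The young animals' 68% also shows that the procedure permits ordinary performance. I can imagine a small residual contribution in the oldest mice, but it is unlikely to produce the whole pattern.

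Could the older mice simply be failing to inspect or perceive the objects? Similar total exploration argues against poor mobility or motivation. Eyesight can deteriorate with age, but mice also investigate at close range with their whiskers and noses, so objects differing clearly in shape and texture should remain distinguishable. Sensory loss is an especially weak explanation at 14 months.

I would explain the pattern as an age-related decline in 24-hour object recognition memory. Against chance at 50%, the young mice discriminate clearly, the middle-aged mice more weakly, and the oldest show little or no preference, giving discrimination indices of about 0.36, 0.20 and 0.04. I'd report that the animals were implanted, singly housed males, and avoid specifying faster forgetting, since a single delay can't separate weaker encoding from poorer retention.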